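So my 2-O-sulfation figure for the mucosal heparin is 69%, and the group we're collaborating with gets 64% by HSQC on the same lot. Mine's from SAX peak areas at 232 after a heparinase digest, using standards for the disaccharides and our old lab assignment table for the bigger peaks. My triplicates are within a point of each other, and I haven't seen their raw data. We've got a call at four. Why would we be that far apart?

Five points is a plausible gap between these methods, and tight triplicates won't reveal a systematic bias. I'd check these in order:

1. The bigger peaks may be miscounted or misassigned. A tetrasaccharide has one chromophore but two uronates, and the heparinase-resistant ones are mostly poor in 2-O-sulfate. If they make up 8% of your area, counting them once turns 64% into 69%. Also question any 2-O-sulfate in the old table inferred only from glycuronidase resistance, since 3-O-sulfated tetrasaccharides often resist without one.

2. You may be reporting different quantities. Their figure could be 2-O-sulfated iduronate over all uronates, including linkage region and process-modified residues. Yours misses saturated chain ends and anything undigested or unintegrated.

3. Their HSQC may be biased by a few points, because volumes depend on coupling constants, relaxation and overlap. Ask which signals they integrated and how the method was validated.

Before four, recalculate with tetrasaccharides counted as two units, then with the uncertain 2-O-sulfates included and excluded. If that range reaches 64%, your peak treatment could explain the whole gap.

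On the call, present 69% as a digest-based estimate with that range, agree on a denominator and ask for their integrals. If the gap persists, run a shared reference heparin and verify your largest table-assigned peaks by LC-MS and Δ4,5 2-O-sulfatase, which removes 80 Da when the terminal uronate is 2-O-sulfated.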